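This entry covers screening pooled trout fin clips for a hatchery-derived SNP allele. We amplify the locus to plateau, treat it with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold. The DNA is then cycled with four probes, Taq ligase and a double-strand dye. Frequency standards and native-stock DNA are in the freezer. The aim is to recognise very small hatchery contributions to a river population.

1. Program the shortest dependable fluorescence hold. This matters most, because heating past the probes' melting temperatures apparently does not stop false ligation. Lingering ten seconds longer can raise both assay limits around threefold.
2. Pair a 65–67°C probe with a 69–70°C probe on each strand, with the product melting at least 10°C higher. The shorter probe should bind less during reading.
3. Mix reactions on ice and ligate for about 6 seconds at 54°C, to restrict unwanted joining.
4. Choose the hottest read that leaves the product double-stranded on a melt curve. Test single-degree changes, since cooler reads can add scatter.
5. Run standards and about 25 native samples per setting, because efficiency alone hides background. Fit Ct = a + b × log10(frequency). Minimise 10^((m − k × s − a)/b), where m and s are the native Ct mean and standard deviation, and k is 3 for detection or 10 for quantification.
6. Verify accuracy with known genomic mixtures, and repeat step 5 whenever timing changes. These starting values rest on limited evidence.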